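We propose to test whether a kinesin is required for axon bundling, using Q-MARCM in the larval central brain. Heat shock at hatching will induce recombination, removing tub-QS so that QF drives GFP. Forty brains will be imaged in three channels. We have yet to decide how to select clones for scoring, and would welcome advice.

Reviewer's comment: Selecting by fluorescence would let one label define a population, and labels can take in different cells in different tissues. The G42 mouse reporter marks fast-firing neurons in neocortex, but slower ones in olfactory cortex.

Your label appears whenever the repressor is missing, for any reason. In these neuroblasts, intact tub-GAL80 often shuts down heritably, giving convincing clones that are still heterozygous. For tub-QS this is only a suspicion, but it would make your kinesin seem partly dispensable.

Give one channel to a kinesin antibody, or a QF-independent marker distal to the FRT on the QS arm. Select clones that have lost that signal, blind to bundling. Before interpreting normal axons, count background clones per lobe in unshocked siblings and in heat-shocked larvae lacking FLP.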